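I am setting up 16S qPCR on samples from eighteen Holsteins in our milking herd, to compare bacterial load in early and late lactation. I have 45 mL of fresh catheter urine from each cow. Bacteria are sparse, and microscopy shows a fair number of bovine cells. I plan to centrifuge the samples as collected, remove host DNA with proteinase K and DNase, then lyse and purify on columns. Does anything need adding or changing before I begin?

Your order of steps is fine. Spinning an untreated sample causes trouble with raw milk, where casein clots in the pellet and probably hinders host depletion. There, EDTA belongs in the sample before centrifugation. Your samples are urine, which contains no casein, so that reason for pretreatment is absent.

1. Centrifuge equal volumes directly, for example at 13,000 × g for 20 minutes at 4 °C. Draw off the supernatant carefully, because the pellets may be hard to see.
2. Carry out your proteinase K treatment, pellet the cells again, and digest with DNase I in a buffer containing magnesium. Inactivate the DNase before opening the bacteria.
3. Use lysozyme and mutanolysin, followed by proteinase K and bead-beating, so that tough cells are represented. Finish on your columns.
4. Take collection and extraction blanks through everything, and run diluted templates to look for inhibition.

As with any new sample type, check on a split specimen that depletion does not cost too much bacterial signal. Include both lactation groups in every extraction batch, and report 16S copies per milliliter.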